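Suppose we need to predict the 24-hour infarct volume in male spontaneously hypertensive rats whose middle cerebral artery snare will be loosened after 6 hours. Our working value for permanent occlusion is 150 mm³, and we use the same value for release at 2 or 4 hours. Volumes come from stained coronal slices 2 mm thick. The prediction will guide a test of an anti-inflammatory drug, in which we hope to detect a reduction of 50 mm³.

Start from the permanent volume, P. Reopening at time t saves some volume, S(t), and adds some injury, H(t):

V(t) = P − S(t) + H(t).

S shrinks toward zero as threatened tissue dies. Equality between V and P at 2 and 4 hours therefore tells us that reflow has no net benefit then. It puts no limit on H at 6 hours. Extending the flat line silently assumes that H stays negligible.

In this model, expect H to reach roughly half of P by 6 hours, perhaps through blood-brain barrier leakage, although that is unproven. Thus V(6) ≈ 1.5P, or about 225 mm³. The factor is empirical, thinly supported and not seen in every laboratory, so pilot it, along with any intermediate or later times.

The controls follow from the equation. Treated rats are exposed to H, so their vehicle comparators must also be reopened at 6 hours. A separate permanent group supplies P.

Group size follows from the variance of a difference between means, 2SD²/n. For 80 percent power at two-sided 5 percent significance, n ≈ 16 × (SD / difference)² + 1. Begin with an SD of 40 to 45 mm³ and revise it after piloting. Using 45 gives 14 rats per group before exclusions.

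To isolate H, confirm reflow visually, match anesthesia and feeding, and time every endpoint from occlusion onset. Measure glucose before release, since eating between surgeries raises it.

Swelling inflates the lesion outline, so calculate V = Σ(contralateral hemisphere area − surviving ipsilateral area) × 2 mm. Report the contralateral to ipsilateral hemisphere ratio separately, with values below 1 indicating edema. The excess can persist after correction, yet may still contain edema and does not establish long-term loss.

Finally, if V exceeds P, examine swelling and shams before suspecting surgery. If V equals P, check that the vessel really opened.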